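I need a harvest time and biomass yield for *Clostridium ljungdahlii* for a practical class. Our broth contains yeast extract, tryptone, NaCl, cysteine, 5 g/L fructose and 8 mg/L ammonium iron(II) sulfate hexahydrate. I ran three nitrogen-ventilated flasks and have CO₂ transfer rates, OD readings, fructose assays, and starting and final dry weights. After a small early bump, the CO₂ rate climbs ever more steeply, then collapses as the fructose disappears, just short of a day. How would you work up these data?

The natural first move is to read batch time from the collapse in CO₂ rate and divide biomass gained by sugar used. That is the right approach here.

It can mislead when yeast extract and tryptone are the only sources of metals. Acetogens may then run short of iron and work through the remaining sugar at a flat rate while barely growing. Your recipe, however, supplies about 20 µM added iron, which suits this fructose concentration, and your rate keeps rising until the sugar is gone. You can proceed with the data you have.

1. Plot CO₂ rate, OD and fructose against time since inoculation, keeping the flasks separate. Averaging curves with different lags would blur the endpoint.
2. Record the time of the sharp drop in each flask as its batch time. The early bump may reflect growth on the complex ingredients and should not be used as an endpoint.
3. Calculate yield as (final dry weight − starting dry weight)/(starting fructose − final fructose), with everything in g/L. Call it an apparent yield, since yeast extract and tryptone also contribute to biomass.
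4. Divide final dry weight by the matching blank-corrected OD to give the class an approximate conversion factor. Use readings from samples diluted into the photometer's linear range.
5. Report the mean and standard deviation of batch time, final OD and yield across the three flasks. State the full recipe, ingredient lots, temperature, starting OD and nitrogen ventilation alongside them.
6. Schedule inoculation by counting back from the class. For actively growing cells, harvest a couple of hours before the earliest drop you recorded. For the most biomass, harvest at the drop.

Use the same preculture age and inoculum size on the day so that the timing carries over.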